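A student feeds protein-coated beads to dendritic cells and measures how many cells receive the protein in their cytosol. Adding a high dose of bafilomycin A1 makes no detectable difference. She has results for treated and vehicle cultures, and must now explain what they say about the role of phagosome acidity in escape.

Bafilomycin can leave enough acidity to permit escape, although findings vary between laboratories.

Question 1: What can she claim?

She can claim at most that strong acidification is unnecessary.

Question 2: How should she check her cells?

She should follow internalised pHrodo beads throughout the chase, calculating (drug − start)/(vehicle − start). Positive values indicate continuing acidification.

Question 3: What would justify a broader claim?

Escape must survive both bafilomycin and continuous ammonium chloride, with neutralisation verified. Inhibition by the base alone only suggests a pH requirement, because it also alters trafficking.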